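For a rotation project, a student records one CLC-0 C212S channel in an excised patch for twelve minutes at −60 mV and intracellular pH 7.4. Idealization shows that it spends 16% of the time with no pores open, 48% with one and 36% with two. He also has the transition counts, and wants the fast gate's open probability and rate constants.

**What produces zero-current events in such records?** Either both fast gates or the common slow gate can be closed. In Y512A, frequent slow closures hide among fast ones, requiring exclusion of events beyond five fast closed-time constants, about 50 ms.

**Does this record need that treatment?** It does not, because C212S shows essentially no detectable inactivation at this voltage and pH. He can analyze it whole.

**How does he obtain his values?** Open probability is 0.48/2 + 0.36 = 0.60. With Tᵢ denoting time at each level, he divides total openings by 2T₀ + T₁ and total closings by 2T₂ + T₁ for the two rates.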